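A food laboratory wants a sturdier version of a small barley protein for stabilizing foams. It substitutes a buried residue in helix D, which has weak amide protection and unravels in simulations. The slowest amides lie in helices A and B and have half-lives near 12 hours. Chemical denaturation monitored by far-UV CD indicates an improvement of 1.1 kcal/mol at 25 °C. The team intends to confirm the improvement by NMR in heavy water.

Design the experiment to detect very little slowing in helices A and B, and search for larger changes in helix D.

Question 1. Why not count on the sixfold slowing given by exp(ΔΔG/RT)?

Helix D is labile, even though the substituted residue is buried. Its transition can blend with that of the core, so a two-state fit may mistake local strengthening for a global gain. Sixfold is the likely maximum.

Question 2. When should spectra be collected?

Use one timetable for both proteins, concentrated between 3 and 36 hours, and aim for rates good to about 5%. Catch helix D with quick one-dimensional spectra immediately after dissolving. Include a few readings several days later, since the expectation of a small effect rests on little evidence.

Question 3. Which number describes global stability?

Calculate PF = k_intrinsic/k_observed, then take RT ln(PF_variant/PF_parent) for the most protected amides only. This requires EX2 exchange and comparable conditions, including association state. List helix D separately. Greater protection there, with more helical chemical shifts, would support stabilization of that segment.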